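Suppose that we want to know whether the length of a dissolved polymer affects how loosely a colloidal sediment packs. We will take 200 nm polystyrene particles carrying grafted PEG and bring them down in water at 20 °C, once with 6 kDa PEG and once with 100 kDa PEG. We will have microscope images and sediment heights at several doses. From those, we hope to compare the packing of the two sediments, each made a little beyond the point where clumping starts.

Before you can compare two sediments, you need two sediments. You might be tempted to use 3 mg/mL of the long polymer and, generously, 10 of the short one. But short PEG, from 2 to 8 kDa, appears to need a vastly greater mass on these particles, maybe forty or fifty times as much. Your second tube could stay milky throughout, leaving you no height to measure.

Why is the gap so large? The long chains act by depletion. Excluded from the space between neighbouring particles, they push them together osmotically. Short chains probably do the same, and one possibility is that they enter the grafted layer, whose repulsion hides their attraction.

So begin by locating both onsets. Make the 6 kDa polymer at 300 mg/mL, which lets you reach 150 by mixing equal volumes with particles. Set up final concentrations of 15, 40, 80 and 150 mg/mL. That is a tenfold span, because the factor is too rough to aim at a single value. Next to these, put one sample with no free polymer and three with the long polymer at 1, 3 and 6 mg/mL. Fix the particle concentration at the one you will use for packing, and stay at 20 °C.

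Now watch for as long as two weeks, since the long-chain samples may need it. Use the microscope as well as your ruler. If you wait for a deposit, you may place onset too high, and that error carries into your packing comparison. Dilute some flocs below onset to see whether they separate again.

If only the long chains work, the first thing to try is a stronger stock and doses up to about 300 mg/mL. If 15 already clusters and the blank is clean, look lower. Then narrow down each onset, dose each polymer at the same multiple of its own value, and compare the heights once they stop changing.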